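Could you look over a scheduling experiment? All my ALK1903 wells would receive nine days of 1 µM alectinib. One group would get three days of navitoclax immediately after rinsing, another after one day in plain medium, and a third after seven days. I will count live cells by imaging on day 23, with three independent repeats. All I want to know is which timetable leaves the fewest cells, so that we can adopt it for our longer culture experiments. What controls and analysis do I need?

A straightforward comparison of final counts will answer this.

Removing alectinib needs special attention when a conclusion assumes that ALK is active again. In these persisters its phosphorylation is still low after a day and recovers by about two weeks, so a claim that navitoclax works without ALK inhibition would need a blot. You are asking only which timetable leaves the fewest cells. Any lingering suppression is part of what each timetable delivers, and you need no washout check.

1. Seed every group from one suspension, at a density that leaves room for regrowth through day 23. Spread the groups across plate positions and fill the outer wells with buffer.
2. Image on day 9 to confirm that the groups start their second phase with similar numbers of survivors.
3. Use the same rinsing procedure throughout, and make it the one you will use in the longer experiments. Change medium in all groups on the same days so that handling losses are comparable.
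4. Give the same navitoclax concentration on days 9 to 12, 10 to 13, or 16 to 19. Pair each schedule with wells receiving matched DMSO over that window.
5. On day 23, count live cells using a nuclear stain and a dead-cell dye, with identical image settings for all groups.
6. Average the replicate wells within each repeat. Compare log counts between schedules, treating repeat as a block, and report fold differences with confidence intervals.

Rank on the absolute number of live cells, since that is the outcome you care about. The DMSO wells show how much navitoclax contributes to each schedule.

Adopt the timetable with the consistently lowest day 23 count. If the best two are too close to matter, take the one that is easier to run.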